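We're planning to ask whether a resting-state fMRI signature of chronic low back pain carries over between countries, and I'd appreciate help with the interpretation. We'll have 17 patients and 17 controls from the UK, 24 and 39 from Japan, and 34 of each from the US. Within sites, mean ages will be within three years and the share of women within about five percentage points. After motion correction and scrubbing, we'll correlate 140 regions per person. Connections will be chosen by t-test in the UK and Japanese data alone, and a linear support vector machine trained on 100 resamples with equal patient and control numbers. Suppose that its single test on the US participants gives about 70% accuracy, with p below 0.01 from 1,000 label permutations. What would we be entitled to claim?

The slight sex imbalance catches the eye, because connectivity does carry information about sex. However, with a five-point gap and equal groups, even a perfect sex detector would score only about 52.5%, so it cannot explain 70%. Your US participants also played no part in feature selection or training, making this a properly independent test.

You could claim that a connectivity pattern learned in the UK and Japan distinguishes patients with chronic low back pain from controls in a US sample better than chance. Report sensitivity, specificity and the 95% confidence interval, roughly 58–80% for 68 people. That is evidence of generalisation across countries, with modest accuracy that falls short of individual diagnosis.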